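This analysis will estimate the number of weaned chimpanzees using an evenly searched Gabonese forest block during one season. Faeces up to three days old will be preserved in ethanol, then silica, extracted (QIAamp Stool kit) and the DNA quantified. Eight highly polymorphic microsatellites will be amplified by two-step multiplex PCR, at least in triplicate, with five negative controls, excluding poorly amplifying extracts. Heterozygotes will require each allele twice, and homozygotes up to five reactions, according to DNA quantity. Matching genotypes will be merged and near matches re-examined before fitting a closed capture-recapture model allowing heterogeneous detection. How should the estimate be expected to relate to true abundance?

If the estimate came out too high despite clean negative controls, one explanation would be false individuals created by allele dropout or spurious alleles. Blanks cannot reveal these errors, and each false individual would look like an animal caught only once. The protocol, however, addresses this directly. As a rough illustration, with 20 percent dropout per reaction, the chance of losing the same allele in all five reactions is well below one in a thousand. False alleles must recur to be accepted, poor extracts are excluded, and surviving errors would usually produce near matches that are then re-examined. Appreciable inflation by this route is unlikely.

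A second possibility is gorilla dung collected by mistake, since the species overlap in Gabon and the same markers often amplify both. Such samples would replicate perfectly and add apparent individuals. They would need to make up several percent or more of the distinct genotypes to matter beside the usual uncertainty. Field signs generally separate the species, and clustering the genotypes already collected should expose the occasional mistake, so this is a small and manageable risk.

The third possibility is that some animals are scarcely sampled. Chimpanzees travel in parties, and those ranging mainly outside the block leave little dung within it. Even searching and a heterogeneity model reduce this problem, although no model fully recovers animals that are almost undetectable. Births and deaths are few within one season, and restricting the target to weaned animals removes the class most often missed.

The estimate should therefore approximate the true number of weaned chimpanzees using the block, with a confidence interval whose width depends mainly on the number of recaptures. Any remaining bias is more likely to be modestly downward, from uneven detection, than upward from genotyping error. The figure includes part-time users, so it should not simply be divided by block area to obtain density.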